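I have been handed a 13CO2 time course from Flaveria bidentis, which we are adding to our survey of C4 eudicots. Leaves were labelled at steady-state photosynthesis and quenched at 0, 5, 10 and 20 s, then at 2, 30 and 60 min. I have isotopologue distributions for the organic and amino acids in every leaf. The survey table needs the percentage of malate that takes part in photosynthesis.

I could enter the labelled percentage at one hour, but by then label has probably reached malate outside the C4 cycle too. However flat the curve becomes, that figure is only an upper bound, and it could be double the active share or more.

I need a clock for the fast pool. Aspartate provides one, because it comes from the same oxaloacetate and is nearly all photosynthetic. First I'll confirm that its unlabelled percentage, m0, falls towards zero in one phase. Then I'll plot malate m0 (%) against aspartate m0 (%), one point per leaf, and fit y = a + bx using only 0–20 s. The intercept is the malate still unlabelled when aspartate is extrapolated to full labelling, so my table entry is 100 − a, with its confidence interval.

This assumes that active malate keeps pace with aspartate, and it will read low if malate lags. Experience comes from grasses and is mixed even there. I'll calculate the plateau value too, to see whether the difference matters in Flaveria.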